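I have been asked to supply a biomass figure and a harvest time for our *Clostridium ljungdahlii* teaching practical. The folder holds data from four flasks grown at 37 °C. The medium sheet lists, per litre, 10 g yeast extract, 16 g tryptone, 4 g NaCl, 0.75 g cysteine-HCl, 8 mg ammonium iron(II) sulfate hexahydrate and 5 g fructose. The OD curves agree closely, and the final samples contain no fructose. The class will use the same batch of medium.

Curves like these arise as cells multiply until something runs out. In plain yeast extract and tryptone, that can be iron: this organism then consumes its remaining sugar at a flat rate while building little biomass, so even matching replicates understate its capability. Our sheet, however, includes 8 mg/L of the ammonium iron salt. That is 20 µM iron(II), the appropriate supplement for 5 g/L fructose, so the concern does not apply. I will report the mean peak OD with its standard deviation and schedule the harvest for when the curves level off.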